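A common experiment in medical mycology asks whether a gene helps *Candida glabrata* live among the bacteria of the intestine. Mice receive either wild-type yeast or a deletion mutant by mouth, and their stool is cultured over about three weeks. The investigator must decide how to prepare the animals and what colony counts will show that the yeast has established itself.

Begin with untreated animals. Antibiotics increase yeast counts, but even one drug disturbs the competitors against which a mutant's weakness might show.

Pilot the wild type across several filter-top cages of acclimated, eight-week-old female C57BL/6J mice on standard chow and plain water. Gavage 10⁸ cells once, housing saline controls separately. Culture weighed stool on chromogenic Candida agar on day 1 and then twice weekly, and culture the cecum on day 21.

Successful carriage means only about 10³ colony-forming units (CFU) per gram of cecum, so include undiluted homogenate. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams sampled). Substituting one colony gives the detection limit. Report the fraction of positive mice alongside log CFU/g.

The pilot is essential because the evidence for three-week carriage comes from one facility. Elsewhere, similar doses can become undetectable within a week, for unknown reasons. Proceed if most mice plateau and remain positive while controls stay negative. Otherwise, check inoculum viability and assay sensitivity, recognizing that the mice may truly have cleared the yeast.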